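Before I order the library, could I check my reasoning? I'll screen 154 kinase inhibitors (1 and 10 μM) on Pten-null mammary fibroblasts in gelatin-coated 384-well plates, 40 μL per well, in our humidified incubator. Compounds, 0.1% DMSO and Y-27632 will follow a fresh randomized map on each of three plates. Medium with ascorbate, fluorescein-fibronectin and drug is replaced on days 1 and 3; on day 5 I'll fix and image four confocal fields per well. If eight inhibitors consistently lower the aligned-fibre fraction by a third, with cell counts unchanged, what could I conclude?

Five days in 40 μL makes me think about the outer wells, which evaporate faster and can seed unevenly. Either could alter how fibroblasts organize their matrix. Could that give you eight false hits?

The incubator is humidified and you replace the medium on days 1 and 3, so evaporation only accumulates for about two days at a time. More importantly, each plate has a fresh map. About a fifth of the wells lie on the perimeter, so a given treatment has less than a 1% chance of landing there all three times. That is only two or three of your 308 treatments, and position would still have to cut alignment by a third without changing cell counts. An effect that large would be obvious in your scattered DMSO wells. The same reasoning applies to temperature or imaging gradients, so position should add some noise but would not explain eight consistent hits.

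You could conclude that these eight compounds reduce fibronectin fibre alignment by Pten-null fibroblasts at the effective doses, and that having fewer cells is not the reason. Y-27632 gives you a benchmark, since inhibiting ROCK should weaken the contractility that aligns fibres. The hits would nominate their kinase targets for follow-up, with activity at 1 μM being more informative because selectivity falls at 10 μM. I would go ahead and order the library.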